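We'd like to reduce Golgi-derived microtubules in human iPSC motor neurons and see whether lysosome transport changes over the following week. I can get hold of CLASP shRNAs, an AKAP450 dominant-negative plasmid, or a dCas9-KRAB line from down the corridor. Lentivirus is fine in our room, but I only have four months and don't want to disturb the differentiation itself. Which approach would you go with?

I'd use the AKAP450 dominant negative, delivered by lentivirus after the neurons become postmitotic, provided they tolerate it. It is the most Golgi-selective option and leaves differentiation untouched.

1. Check that it is the N-terminal GM130-binding fragment, since the C-terminal PACT construct targets the centrosome. Allow a month to clone it with a fluorescent tag under a synapsin promoter and make virus, keeping the genome below about 9 kb. Start differentiations and clone CRISPRi guides meanwhile.
2. Transduce about a week after final plating, testing MOIs of 1, 3 and 10 against a tag-only control. The fragment can reduce survival within days in adult rat sensory neurons. That may not apply to yours, but sick cells transport lysosomes poorly, so track survival through day 11 in this pilot and use the lowest effective dose.
3. After four or five days, confirm that endogenous AKAP450 has left the Golgi, and count Golgi-associated microtubules after nocodazole washout or by EB3 imaging. Do this early, because nucleation there may already be modest in mature neurons. Check GM130 too, as Golgi disruption could itself alter lysosomes.
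4. Image around days 4, 7 and 11 after transduction, using 50 nM LysoTracker at one or two frames per second for two minutes. Score flux, direction, speed and pausing in proximal and distal axons across three overlapping differentiations.

CRISPRi against AKAP9 is the best fallback or confirmation if that line already makes good motor neurons and retains dCas9 activity. Switch to it if the fragment reduces survival. Add guides after differentiation and allow up to two weeks for depletion, remembering that it also removes AKAP450's other functions. I'd put CLASP shRNAs last, because CLASPs regulate microtubules throughout the axon, making transport changes hard to attribute to the Golgi.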